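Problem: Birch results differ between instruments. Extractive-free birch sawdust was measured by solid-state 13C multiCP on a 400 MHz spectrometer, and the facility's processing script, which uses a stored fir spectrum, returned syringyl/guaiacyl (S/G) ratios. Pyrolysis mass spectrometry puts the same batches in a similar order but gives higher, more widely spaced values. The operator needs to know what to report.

Likely cause: Check whether the script scales fir to the 148 ppm shoulder and subtracts it. Softwood has its own shoulder near 153 ppm, so this probably discards real S intensity. Expect roughly halved ratios and a compressed range, with the order largely intact. MultiCP addresses unequal polarization transfer but cannot restore signal removed during processing.

Remedy: Reprocess the original spectra by constrained peak fitting. On a typical batch, place pseudo-Voigt peaks at 153 ppm for S and at 148.5 and 146.5 ppm for G, adding any overlapping neighbors. Begin at 90% Gaussian, allowing about 0.1 ppm of movement and small adjustments to width and shape. Then freeze everything except the amplitudes and fit all batches. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)].

Verification: Experience varies among laboratories, and support comes mainly from poplar. Inspect the residuals for your highest and lowest ratios, then repeat the pyrolysis comparison. Closer agreement supports the new values without proving them, since pyrolysis is itself semi-quantitative.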